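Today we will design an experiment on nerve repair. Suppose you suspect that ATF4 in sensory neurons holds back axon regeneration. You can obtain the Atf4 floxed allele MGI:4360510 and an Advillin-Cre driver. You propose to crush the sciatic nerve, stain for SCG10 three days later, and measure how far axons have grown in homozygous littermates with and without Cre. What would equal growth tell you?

It might tell you nothing, because your controls may lack ATF4 too. In one colony, and possibly others, these homozygotes make no detectable ATF4 in ganglia after crush, Cre or no Cre. So assume they are deficient.

Before breeding, take about three Cre-negative homozygotes and three wild-type littermates, and blot uninjured ganglia beside ganglia collected 24 hours after crush. Check that p-c-Jun rises and that wild types show ATF4 clearly. Keep your design only if homozygotes match them and Cre then removes the protein. Otherwise, use wild-type controls with neuronal knockdown or a validated allele.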